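Someone blotting the enzyme PTEN would naturally assume that an antibody which sees one oxidized form sees them all. Yet after S-nitrosocysteine treatment, a common monoclonal detects the oxidized protein poorly, probably because its recognition site is hidden. Oxidation is underestimated.

My other reading concerned papillomavirus integration, inferred when a short stretch of viral DNA loses PCR signal. A break outside that stretch leaves the signal intact, so the integration is missed. Both assays inspect one small feature and get credited with a complete census.

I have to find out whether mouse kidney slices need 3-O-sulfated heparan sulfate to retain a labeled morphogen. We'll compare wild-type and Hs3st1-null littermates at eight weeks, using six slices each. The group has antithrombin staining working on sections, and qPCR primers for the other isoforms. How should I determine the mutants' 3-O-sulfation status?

I need a total across several structures, and a reagent tuned to a few will count the others as zero. Antithrombin would be my monoclonal, with unrecognized motifs escaping like breaks outside the PCR target. If retention held steady, I might wrongly declare 3-O-sulfation irrelevant. And whereas PCR targets can be multiplied to widen coverage, more primers won't help me, because transcripts aren't the product.

Cultured knockouts can keep most of their measured 3-O-sulfated material with both checks negative. Whether kidney does needs testing. I'll purify heparan sulfate from each genotype, add carbon-13 standards for several motifs, digest with heparin lyases I and II, and quantify tetrasaccharides as well as disaccharides by LC-MS/MS. Unchanged retention will then mean that the lost structures are dispensable, leaving the survivors untested.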